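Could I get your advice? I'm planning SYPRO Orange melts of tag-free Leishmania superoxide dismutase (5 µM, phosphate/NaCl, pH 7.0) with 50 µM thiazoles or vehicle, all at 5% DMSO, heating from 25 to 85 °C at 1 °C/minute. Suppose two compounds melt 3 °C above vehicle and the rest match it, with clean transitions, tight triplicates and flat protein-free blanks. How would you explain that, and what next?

SYPRO Orange lights up when it binds the hydrophobic surfaces exposed as a protein unfolds. A ligand that prefers the folded state makes unfolding less favourable, so the transition moves to a higher temperature. Solvent affects that balance too, so could 5% DMSO be loosening the enzyme enough to mislead us? It may lower the absolute melting temperature a little, but every well has the same amount, so that offset drops out of the comparison. Clean vehicle transitions indicate that the enzyme starts out folded, and the other thiazoles match vehicle in the same solvent. DMSO has no way to single out those two. The flat blanks also argue against signal from the compounds themselves, and 3 °C is well beyond the scatter of tight triplicates.

So I'd say those two most likely bind and stabilise the folded enzyme. Next I'd titrate them, perhaps from 3 to 200 µM as solubility allows, keeping DMSO at 5%. Then I'd measure affinity by calorimetry or surface plasmon resonance, and run a dismutase activity assay to see whether binding also inhibits.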